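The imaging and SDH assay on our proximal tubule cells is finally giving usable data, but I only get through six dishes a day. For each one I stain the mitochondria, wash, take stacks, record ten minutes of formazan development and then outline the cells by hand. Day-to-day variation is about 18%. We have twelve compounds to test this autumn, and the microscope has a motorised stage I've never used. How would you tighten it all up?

I'd move to glass-bottomed 96-well plates and use the stage to record several wells during the same ten minutes. That raises throughput and puts treatments beside their controls.

- Compare stained and unstained wells before screening. MitoTracker Green can lower SDH activity even after washing, though this may vary with dye and cell type. If yours does, stain separate wells, or use matrix-targeted GFP checked the same way. Keep to one label, since GFP can give larger mitochondrial volumes.
- Stain and wash in staggered batches of six to eight wells, so waiting times match. Save two positions per well in the multiposition menu and use hardware autofocus if available.
- Start reactions with a multichannel pipette and image each position every 30 to 60 seconds, fitting slopes against actual timestamps. Rehearse on a spare plate to check timing and focus.
- Replace stacks with single planes unless you need 3D morphology.
- Segment with Cellpose or CellProfiler on images taken before formazan develops, adding Hoechst to separate neighbours. Validate against your existing outlines.
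- Freeze single-use reagent aliquots, and fix temperature, illumination and time since confluence. Convert intensities to absorbance using a blank field.
- Include vehicle and malonate wells in every batch. Subtract the malonate slope and express results relative to vehicle, which should cancel much of that 18%.

Screen all twelve compounds at one nontoxic concentration in triplicate wells on three separate days, shuffling positions and treating each day as one replicate. Save dose responses for the hits. If the stage proves troublesome, stop a whole plate with fixative within the linear period and image it afterwards.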